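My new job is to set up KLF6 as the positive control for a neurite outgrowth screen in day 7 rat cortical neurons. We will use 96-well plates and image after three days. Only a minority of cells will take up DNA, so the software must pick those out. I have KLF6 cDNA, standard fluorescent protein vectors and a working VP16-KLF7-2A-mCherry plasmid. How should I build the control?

I need to make cells identifiable without disturbing the activity I want from them. Building a label into a gene's coding sequence can alter the product or its abundance, and a relative that copes with the change offers no guarantee.

The shortcut here would be to copy the KLF7 plasmid. But a positive control is useful only if it stands well clear of baseline. If the label shrank that gap, I could reject good plates or decide that the whole screen was too insensitive.

That is a real hazard with KLF6. Placed ahead of 2A-mCherry, it can lose something like two thirds of its growth effect, even though VP16-KLF7 works there. The reason is unknown, so I cannot assume that reversing the order or using an IRES would help.

I will clone wildtype KLF6, untagged and with its stop codon, under CMV. The software can find cells by a separate EGFP plasmid, mixed at one part to four parts KLF6. Negative wells get EBFP in the same backbone, at the same ratio and total DNA. I expect over 90% co-expression, and will check by immunostaining before we start screening.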